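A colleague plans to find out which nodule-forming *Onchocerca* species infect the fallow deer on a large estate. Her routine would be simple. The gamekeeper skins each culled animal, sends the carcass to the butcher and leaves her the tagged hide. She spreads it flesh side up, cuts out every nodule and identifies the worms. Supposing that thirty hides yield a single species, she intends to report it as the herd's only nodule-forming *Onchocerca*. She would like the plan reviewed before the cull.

The carcasses would reach the butcher unexamined, and with them the muscle fascia. In red deer, skinning takes *O. jakutensis* nodules away with the hide and leaves *O. flexuosa* nodules on the body, mostly in the fascia of the back muscles. One animal can carry both. The two probably lie on opposite sides of the loose tissue that parts as the skin is pulled away.

This separation has been seen directly, though not counted by surface, in visibly infected wild red deer in Grisons, Switzerland. Fallow deer are untested, so she should assume that she needs their carcasses too. Thirty hides with one species would not exclude a second.

I would revise the routine as follows.

1. Attend the skinning, and give each hide and carcass the same animal number.
2. Search the inner hide over the lower back and thighs.
3. Search the carcass fascia from the shoulder blades to the sacrum and over the thighs, even when the hide is clean. This is the change that matters most.
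4. Cut out the nodules, and count and store them separately for each animal and surface.
5. Free the worms at 58 °C in 10% v/v subtilisin solution, pH 8.0, with 2 drops of Mollescal-C per 10 ml. Start with 2 hours for small nodules.
6. Fix the worms in 70% ethanol and identify them under the microscope.
7. Confirm the species by sequencing nd5, which mostly agrees with morphology but can expose an overlooked infection.

Her report should describe the result as species recovered from nodules, since some infections occur without any nodule being found.

The gamekeeper already handles every animal, so access should cost little. She should ask him to hold each skinned carcass until she has searched its back and thighs, and only then send it to the butcher.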